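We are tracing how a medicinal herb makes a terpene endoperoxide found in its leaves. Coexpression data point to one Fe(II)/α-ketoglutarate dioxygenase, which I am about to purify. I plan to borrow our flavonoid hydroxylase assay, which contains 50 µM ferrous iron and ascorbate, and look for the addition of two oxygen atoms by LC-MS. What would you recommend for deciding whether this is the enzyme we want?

Purify it without chelators and omit the iron from that recipe, letting the copurified metal do the catalysis. Unbound Fe(II) can turn an endoperoxide into an isomer that also carries two extra oxygens, so mass alone could mislead you.

Add 100 µM FeSO₄ only to a companion tube, quench both without acid, and compare retention times with the leaf compound. Distrust an equal-mass peak that takes over with iron. Precedent is slim and fungal, so this pair tests whether your enzyme is affected. If the unsupplemented protein is inactive, load it with iron and desalt it.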